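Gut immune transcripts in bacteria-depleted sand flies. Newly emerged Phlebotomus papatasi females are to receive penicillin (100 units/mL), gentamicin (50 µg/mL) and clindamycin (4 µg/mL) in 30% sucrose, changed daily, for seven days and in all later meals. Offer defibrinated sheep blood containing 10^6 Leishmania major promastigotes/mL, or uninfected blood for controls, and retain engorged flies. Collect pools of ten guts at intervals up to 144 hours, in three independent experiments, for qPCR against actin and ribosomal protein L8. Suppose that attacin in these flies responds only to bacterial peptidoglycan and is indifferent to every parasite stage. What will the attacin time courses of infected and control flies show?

If attacin responds only to peptidoglycan, I need to ask whether the two groups will encounter different amounts of it. Leishmania makes none, and both groups receive the same antibiotics and the same sheep blood, so any difference would have to arise indirectly.

My first thought is that the antibiotics might make the infection abnormal. Penicillin and gentamicin are routinely tolerated by promastigotes in culture at about these concentrations, and the clindamycin dose is low. Removing gut bacteria could still alter parasite growth or differentiation, which would matter for a gene that senses parasites. Here, though, attacin is indifferent to every stage, so even a large change in parasite numbers or development would not directly move it.

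I also wonder about surviving bacteria, since depletion rarely means sterility. A blood meal could let survivors multiply, and dead bacteria or the blood itself could supply some peptidoglycan. Those sources are shared by both groups. To separate the curves, the parasites would have to change that exposure substantially, perhaps by competing with bacteria or altering the gut lining. That is conceivable in flies with an intact flora, but after seven days of treatment, continued in every meal, there should be little bacterial material to act on. At 10^6 per mL, a meal of under a microlitre also delivers at most about a thousand parasites, with very little culture material.

I therefore expect low attacin expression and essentially overlapping time courses in infected and control flies through 144 hours, with an infected-to-control ratio near one at each time. The curves need not be flat, because residual peptidoglycan or feeding-related changes in the reference transcripts could produce a shared rise or drift. I would not expect a reproducible infection-specific peak, including late in the course when the parasites differentiate and move forward.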